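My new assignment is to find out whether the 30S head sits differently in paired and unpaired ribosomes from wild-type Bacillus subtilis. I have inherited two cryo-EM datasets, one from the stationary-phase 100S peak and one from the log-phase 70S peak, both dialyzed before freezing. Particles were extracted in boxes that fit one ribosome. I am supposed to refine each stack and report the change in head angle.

These stacks are named for how ribosomes sedimented, hours before freezing. Bacillus has long, dimeric hibernation promoting factor, so monomers carrying it could have captured partners since then. Tight boxes would hide those dimers, and my angle difference could shrink. That behavior is inferred from another species, so I will check the full micrographs. I will re-extract both datasets in larger boxes, identify pairs by a reproducible 30S–30S contact, and compare verified pairs with verified singles, keeping source labels. For an assuredly unpaired sample, I need an hpf deletion strain.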